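Dear student,

A chemist who detects metal in peptide aggregates naturally assumes that the peptide binds it. With excess lanthanide salt present, that assumption can greatly inflate the binding ratio, probably because salt also collects inside the aggregates.

A genome assembler may similarly assume that reads not matching a mammalian host belong to its bacteria. Host repeats remain among them, exaggerating coverage and posing as plasmids. Both workers have given a mixture the name of one ingredient, which brings me to your project.

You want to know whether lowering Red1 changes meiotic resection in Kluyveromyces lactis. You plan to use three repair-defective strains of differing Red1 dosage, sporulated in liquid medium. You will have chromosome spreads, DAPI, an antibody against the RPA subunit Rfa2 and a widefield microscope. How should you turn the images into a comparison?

Your stain detects a molecule, whereas your question concerns only one of its states. Adding up all the states will overestimate that one. RPA on resected DNA matches the bound metal or true bacterial reads, and any other RPA matches the salt or repeats. If that remainder differs between strains, you could report a resection change that isn't there.

In S. cerevisiae, whole-nucleus Rfa2 is unsafe for just this reason. Large clumps occupy DAPI-poor regions, increase in frequency as Red1 falls, and appear in rad50S cells, which cannot resect their breaks. For your yeast this is only a suspicion, so stain a verified break-forming, non-resecting version of each strain. If clumps appear, define them by area and low DAPI, since brightness alone could reject long tracks. Score them in at least 100 nuclei per strain, measure chromosomal foci and tracks separately, and rest claims about length on a hotspot Southern blot.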